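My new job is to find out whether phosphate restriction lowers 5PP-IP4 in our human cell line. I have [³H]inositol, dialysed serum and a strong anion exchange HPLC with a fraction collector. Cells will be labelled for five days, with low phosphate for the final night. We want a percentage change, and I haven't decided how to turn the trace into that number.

The easy route is to sum the counts at the right retention time. But the extract is full of similar molecules, and one separation can't promise each its own place. Plant geneticists get caught when a related locus yields a PCR band of exactly the expected length, and they score an allele that isn't there.

If a steady contaminant sits under my peak, I'll overstate 5PP-IP4 and understate its percentage fall. Something does appear to sit there: in a pyrophosphate-rich line, removing all IP6 kinases (IP6Ks) leaves an unidentified remnant. Still, I shouldn't write the peak off, because most of it can be IP6K-dependent even in untreated cells. The share in our line needs measuring.

So I'll get a derivative lacking every expressed IP6K, confirm that IP7 and IP8 are undetectable, and label it alongside wild type in both media. I'll run standards for 5PP-IP4 and for the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. That one rises in the knockout, so I must collect narrow fractions and integrate the two apart.

In each of three experiments, I'll divide by lipid counts and subtract the matching knockout value. I'll calculate the percentage change from those differences, stating that this assumes equal contaminant in both genotypes.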